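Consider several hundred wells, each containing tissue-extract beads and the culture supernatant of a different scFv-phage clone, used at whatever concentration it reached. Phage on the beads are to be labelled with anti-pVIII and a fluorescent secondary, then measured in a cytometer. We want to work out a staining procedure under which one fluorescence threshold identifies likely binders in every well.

Titre is uncontrolled, and anti-pVIII labels phage however they attached. Signal is therefore roughly f × (S + N), where S counts specifically bound phage, N counts stuck phage, and f is labelling per particle. N grows with titre. Washing first keeps f high, so good producers resemble binders. Retained free phage should absorb antibody, lowering f as N rises. Hence add anti-pVIII at 1 µg/mL directly to the mixture, and wash only after an hour's staining. This mechanism is unproven, so compare both orders on dilutions of scFv-free phage, and check that a known binder remains visible.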